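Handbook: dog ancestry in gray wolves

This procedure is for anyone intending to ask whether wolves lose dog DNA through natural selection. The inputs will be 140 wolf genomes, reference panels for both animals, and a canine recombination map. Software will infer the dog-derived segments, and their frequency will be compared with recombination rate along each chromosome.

1. Run two ancestry programs, each with several probability thresholds. In Europeans, Neanderthal maps agree well above several megabases but weakly at tens to hundreds of kilobases. Similar disagreement in wolves could mimic selection.
2. Grid the maps and recombination evenly, then apply a maximal overlap Haar wavelet transform, because ordinary windows mix scales.
3. Correlate maps with each other and with recombination at every scale, since the human cutoff isn't established for wolves.
4. Interpret scales that give consistent results. If others fail, try excluding them first, as their patterns depend on the software.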